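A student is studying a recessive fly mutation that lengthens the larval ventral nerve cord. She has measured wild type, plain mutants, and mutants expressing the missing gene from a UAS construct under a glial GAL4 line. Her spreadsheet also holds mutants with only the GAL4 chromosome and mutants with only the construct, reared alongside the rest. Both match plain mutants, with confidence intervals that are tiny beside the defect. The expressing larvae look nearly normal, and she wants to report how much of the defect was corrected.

**1. How do these lengths arise, and when can they mislead?**

Each cord length reflects the mutation, the expressed gene, and anything else the crosses brought in. That includes the driver, whose insertion can disrupt a gene the tissue needs. For example, repo-GAL4 is a lethal insertion in a gene controlling glial differentiation, and one copy can worsen a mutant cord even though the driver stock looks healthy.

Call the mean lengths W for wild type, M for plain mutants, D for driver-only mutants, and R for expressing mutants. Then R − M = (D − M) − (D − R), so the usual comparison mixes the driver's effect with rescue. A driver that worsens the defect hides rescue, and one that eases it mimics rescue.

**2. Can she use plain mutants as her baseline?**

Yes, she can. Her spreadsheet shows that D − M is close to zero, with a narrow interval, in these stocks under these conditions. A nonsignificant difference with a wide interval would have left the matter open, but hers excludes any driver effect large enough to matter. The construct-only larvae likewise show no meaningful rescue from leaky expression. She needs no further baseline crosses.

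**3. How should she calculate and report the result?**

She first confirms that the measured larvae were at the same stage and free of Tubby balancers, since a shorter body reduces cord elongation. Next she calculates the recovered length, M − R, with a 95% Welch confidence interval, counting each larva once. She then calculates the fraction rescued as (M − R)/(M − W), where zero means no correction and one means normal length. Finally, she gives R − W with its interval to show how much elongation remains. She can report this as ordinary rescue with that line, and confirm the site of action with an independent driver whose expression pattern she has checked.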